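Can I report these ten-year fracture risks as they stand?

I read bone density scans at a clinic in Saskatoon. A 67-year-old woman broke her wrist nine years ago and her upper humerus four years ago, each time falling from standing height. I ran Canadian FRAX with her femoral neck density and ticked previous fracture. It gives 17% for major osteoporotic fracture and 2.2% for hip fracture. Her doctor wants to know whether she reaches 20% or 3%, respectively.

Best answer: She reaches both once you allow for her two fractures. The tick box ignores number and site, so FRAX runs low for her history even with density entered.

Count distinct, clinically diagnosed low-trauma fractures, leaving out the skull, neck, hands, ankles and feet. For someone aged 40 or older whose fractures all predate the scan by over two years, use the first rule that fits.

- After two or more fractures, multiply major fracture probability by 1.3 and hip probability by 1.7. Neither fracture has to involve the hip or spine.
- After one clinical vertebral fracture, multiply only major fracture probability by 1.3.
- After any other single fracture, even a hip fracture, change nothing.

Your patient comes to 17% × 1.3 = 22.1% and 2.2% × 1.7 = 3.7%.

Show the original figures too. These factors have not been validated outside their largely female source population, the hip factor is imprecise, and the excess after exactly two fractures may be smaller.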